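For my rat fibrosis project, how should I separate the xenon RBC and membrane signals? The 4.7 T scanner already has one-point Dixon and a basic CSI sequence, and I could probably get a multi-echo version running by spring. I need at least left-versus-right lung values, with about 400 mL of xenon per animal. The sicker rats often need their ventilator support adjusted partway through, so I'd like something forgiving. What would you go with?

I'd go with CSI. Left versus right needs little resolution, and having a spectrum in each voxel lets you refit frequency and phase after a ventilator change. At 4.7 T, the rat peaks are roughly 750 Hz apart, so Dixon needs an echo time near 0.3 ms, plus a global ratio that may go stale.

1. Start with an 8 by 8 coronal grid over 48 mm, without slice selection, using the shortest possible acquisition delay.
2. Excite selectively near 205 ppm, with about 30 kHz spectral width to include residual gas as a reference. Try a 20 to 30 degree flip and 30 ms TR, then fix both for the study because they affect the ratio.
3. At about 2 mL of xenon per breath and four encodes per short hold, each image costs roughly 32 mL. Allow 50 mL for calibration and wash-in, acquire six repeats and reserve the rest.
4. Save repeats separately and log pressures and oxygen fraction. Only average those with matching settings, since inflation changes the ratio itself.
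5. Fit the complex signals and sum the amplitudes within each lung, avoiding the heart.

Pilot it on a fibrotic rat. If the RBC signal is too weak, encode only left to right and average more. Dixon is better for finer maps in stable animals, and I'd only build multi-echo if patchy disease within a lung becomes the question.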